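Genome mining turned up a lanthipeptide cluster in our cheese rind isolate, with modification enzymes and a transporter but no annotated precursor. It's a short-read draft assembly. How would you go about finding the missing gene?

Most likely the gene is there and the annotation skipped it for being short. I'd translate the cluster and about 10 kb on either side in all six frames, listing ORFs of roughly 20 to 120 codons and allowing alternative start codons. Look first in the intergenic gaps near the modification enzymes, and inspect any tiny hypothetical proteins. Run antiSMASH and BAGEL4 on the unannotated FASTA too, with RODEO for help ranking candidates.

A convincing candidate has a ribosome binding site about 5 to 10 bases upstream, an often acidic leader lacking cysteine, and a C-terminal core rich in cysteine, serine and threonine. If the transporter has a C39 peptidase domain, expect a double-glycine-type cleavage site. Keep looking after the first hit, especially with two LanM enzymes, which suggest a two-component system.

Check at the outset whether the cluster lies near a contig end, because an assembly break is the next likeliest explanation. Tandem precursor copies and insertion sequences both disrupt short-read assemblies. Open the assembly graph in Bandage, follow the neighboring nodes, and search the unfiltered contigs, since short ones are often discarded. Mapping the reads back can reveal collapsed repeats as a jump in coverage. PCR and Sanger sequencing will confirm a suspected join.

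If the region is intact and has no candidate, the precursor may be encoded elsewhere. Use the modification enzyme to find related clusters in complete genomes, then search your whole assembly with their precursors using tblastn, with a relaxed E-value and low-complexity filtering off. Try the leaders alone as well, as they are often better conserved than the cores.

Should an afternoon of this yield nothing, get Nanopore reads, which will usually close the region and help show whether the cluster is a remnant. Once you have a candidate, look for the predicted core by MALDI or LC-MS, subtracting 18 Da per dehydration. Include agar-grown cells, since some isolates produce little in broth.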